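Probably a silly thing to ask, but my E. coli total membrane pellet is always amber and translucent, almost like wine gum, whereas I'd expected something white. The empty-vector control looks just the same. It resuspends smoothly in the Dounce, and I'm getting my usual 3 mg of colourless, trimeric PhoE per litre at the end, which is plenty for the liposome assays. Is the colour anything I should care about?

No, that is just what a good E. coli membrane pellet looks like. The amber colour comes mainly from the haems of respiratory cytochromes and from flavoproteins in the inner membrane, and tightly packed membrane vesicles are translucent because they scatter little light. Your empty-vector control looks the same because these are ordinary host components, and they are left behind during purification, which is why your PhoE is colourless.

The shade can shift with strain, medium, aeration and harvest time, so a darker or paler batch is no concern either. An opaque white or cream layer beneath the amber would usually be inclusion bodies or unbroken cells. If you ever see one, repeat the clearing spin, about 10,000 g for 15 minutes, before pelleting the membranes.

With smooth resuspension and your usual 3 mg per litre of trimer, there is nothing to change, so carry on with the liposome assays.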